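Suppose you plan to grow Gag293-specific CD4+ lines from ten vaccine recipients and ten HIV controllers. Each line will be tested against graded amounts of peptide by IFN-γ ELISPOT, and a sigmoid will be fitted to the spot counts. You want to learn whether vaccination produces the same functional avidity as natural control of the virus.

**1. What could "same EC50, same avidity" overlook?**
It could overlook low-dose responders. Controller lines respond to far less Gag293 than treated patients' lines despite similar EC50s, likely owing to a few high-avidity cells. Vaccinees remain an open question.

**2. What else should you measure?**
Titrate down to background and compare each line's lowest concentration reaching at least twice background.

**3. When does that indicate higher avidity?**
Large responses also lower this endpoint, so subtract background and scale each curve to its peak. Claim higher avidity only if the difference survives. Otherwise, rely on EC50.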